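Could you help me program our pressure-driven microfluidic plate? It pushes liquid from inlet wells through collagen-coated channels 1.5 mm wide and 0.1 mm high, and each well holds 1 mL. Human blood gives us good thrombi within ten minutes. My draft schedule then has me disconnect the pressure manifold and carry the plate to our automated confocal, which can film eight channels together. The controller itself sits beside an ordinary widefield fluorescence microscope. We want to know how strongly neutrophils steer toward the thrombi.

Film on the widefield microscope with the manifold connected, unless you can move the controller to the confocal. Disconnecting stops the flow, and healthy neutrophils then slow down and lose their upstream preference even though blood and thrombi remain. Perfusing buffer has a similar effect, and you cannot assume platelet-poor plasma will substitute. The cells probably follow attractants that stream from thrombi as fresh platelets arrive.

1. Prepare the channels with fibrillar collagen at 0.2 mg/mL.
2. Collect blood into hirudin and run it within three hours. Put DiOC6 (1 µM) and Hoechst (2 µg/mL) straight into it.
3. Aim for a wall shear rate of 100 s⁻¹. With your width w and height h, Q = γwh²/6 = 100 × 1.5 × 0.1²/6 = 0.25 µL/s, or 15 µL/min. Calibrate the pressure with blood, which is more viscous than buffer. Steering becomes less reliable at 200 s⁻¹, and downstream rolling takes over at 300–500 s⁻¹.
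4. Fill each inlet with 450 µL plus dead volume and a reserve.
5. Program one unbroken thirty-minute perfusion and record the last twenty minutes. Monitor flow, because growing thrombi can reduce it at constant pressure.
6. Outline the thrombi repeatedly through the movie, and use track shapes and speed distributions to distinguish crawling from rolling.
7. For crawling cells, calculate speed, each step's angle to the flow, and distance from cell center to nearest thrombus edge.
8. Compare each donor's distances with an equal number of random tracks of matching length and speed, started at random points in that field.

Expect an upstream bias and closer proximity than chance in most healthy donors, though individual cells often wander. If direction is missing, examine blood delivery, shear and thrombus growth first. The amount of slowing after interruption is poorly established, so include a separate stopped-flow run as your negative control.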